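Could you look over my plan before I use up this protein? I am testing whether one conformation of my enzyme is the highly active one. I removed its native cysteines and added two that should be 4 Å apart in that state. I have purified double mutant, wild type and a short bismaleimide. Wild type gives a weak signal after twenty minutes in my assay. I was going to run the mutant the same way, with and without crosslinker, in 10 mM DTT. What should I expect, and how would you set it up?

Expect the mutant to act locked before you add any crosslinker. Your cysteines are close enough to form a disulfide unaided, and 10 mM DTT may leave it intact. Both tubes could then look alike even if your hypothesis is right. Assuming additive activities and equally effective locks, a prelocked fraction f caps your measured activation at 1/f, which is just twofold for a half-locked control.

1. Design the first assay for a fast enzyme. Include dilutions well below your wild-type concentration and take points inside the first minute.

2. Make the locked standard. Reduce an aliquot thoroughly, remove the reductant and crosslink straight away, since oxidized cysteines will not react with maleimide.

3. Spend most of your protein on a DTT series. Test the standard, the untreated mutant and wild type at 0, 10, 25, 50, 100 and 150 mM, using fresh stock. The bismaleimide link survives all of these. Activity that disappears only from the untreated mutant implicates a disulfide, whereas a drop in all three suggests that DTT is harming the enzyme or assay.

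4. Plot untreated activity divided by crosslinked activity, and choose the smallest dose and time that reach the lower plateau. I would first try 100 mM at pH 8 for 30–60 minutes at room temperature, though that recipe is unvalidated.

5. Hold both samples at the chosen concentration through the readout. Desalting or diluting may allow relocking. If the assay objects, use a single-cysteine mutant in your cysteine-free background. You could also cap the reduced pair, provided capping does not impair that single mutant.

6. Verify the final state. Quench with acid, alkylate while denatured, and run mass spectrometry or a nonreducing gel with oxidized and reduced standards.

Do not give up if little changes below about 50 mM. That rough threshold comes from indirect evidence on a single helicase in a normally hot assay, however, and your bond may open more easily.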